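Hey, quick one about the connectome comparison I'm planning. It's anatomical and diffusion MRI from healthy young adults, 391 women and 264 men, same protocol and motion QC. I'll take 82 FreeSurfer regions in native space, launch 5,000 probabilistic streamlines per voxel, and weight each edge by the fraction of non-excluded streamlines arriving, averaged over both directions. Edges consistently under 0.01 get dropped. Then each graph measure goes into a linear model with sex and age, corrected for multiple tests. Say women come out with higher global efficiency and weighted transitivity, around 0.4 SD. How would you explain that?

Let's start with what an edge measures: the chance that a simulated streamline survives the trip between two regions. Every step adds an opportunity to stray or stop, so longer paths get lower weights even when the connections are equivalent. We're tracking in native space, and men's brains are on average roughly 10% larger in volume, making paths about 3% longer.

Now we carry that into the graph. Smaller brains tend to get stronger weights, which raises global efficiency and can raise weighted transitivity, depending on normalization. Using fractions corrects for the number of seeds, but not for distance, and the 0.01 cutoff doesn't remove the bias either.

Is it big enough? The sex difference in brain volume is roughly 1.2 to 1.4 SD. We would therefore need a correlation of only about −0.3 between size and a graph measure to produce the whole 0.4 SD. That's quite plausible for such distance-sensitive weights, and a model containing only sex and age would assign it to sex.

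So our leading explanation is brain size acting through tractography, and we can't yet claim that women have more efficient wiring. We should add brain or intracranial volume to the model, check the size relationship within each sex, and compare volume-matched women and men. We can also check whether the edge differences grow with tract length. I'd expect the sex effect to shrink substantially, perhaps to nothing, and only what remains would be a candidate for a difference independent of size.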